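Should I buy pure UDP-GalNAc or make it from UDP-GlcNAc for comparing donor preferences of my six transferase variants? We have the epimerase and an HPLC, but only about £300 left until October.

Buy it, provided a small pack fits your budget. The epimerase gives only about 25 to 30% UDP-GalNAc at equilibrium, and the remaining UDP-GlcNAc would compete with it and confound your comparison. The two are also difficult to separate preparatively.

1. Work out how much you need. A 20 µL reaction at 0.5 mM uses about 6.5 µg, so six variants in triplicate need about 0.12 mg. One milligram covers screening and repeats, while 5 mg allows for kinetics.

2. Get two or three quotes, including VAT and delivery, and check the stated UDP-GlcNAc content.

3. Make a 10 mM stock, confirm it at 262 nm using an extinction coefficient of about 10,000 per molar per centimetre, and freeze small aliquots.

4. Test each donor separately at the same concentration, with controls lacking enzyme or acceptor, and keep conversion below about 10 to 20%.

If the quotes are too high, ask a neighbouring glycobiology lab for a milligram. Otherwise, make the mixture, after checking that your epimerase accepts acetylated sugars, since E. coli GalE essentially does not. Remove the enzyme with a 10 kDa filter and measure the donor ratio. Traces of epimerase may get through and replenish the consumed donor, making both look accepted, so add fresh UDP-GlcNAc to some filtrate and check that no more UDP-GalNAc forms over your full assay time. If it does, try brief heating, check that the donors survive, and retest. An epimerase-free mixture works as a competition assay if your HPLC resolves the two donors or, preferably, their products, and you can leave individual kinetics until October.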